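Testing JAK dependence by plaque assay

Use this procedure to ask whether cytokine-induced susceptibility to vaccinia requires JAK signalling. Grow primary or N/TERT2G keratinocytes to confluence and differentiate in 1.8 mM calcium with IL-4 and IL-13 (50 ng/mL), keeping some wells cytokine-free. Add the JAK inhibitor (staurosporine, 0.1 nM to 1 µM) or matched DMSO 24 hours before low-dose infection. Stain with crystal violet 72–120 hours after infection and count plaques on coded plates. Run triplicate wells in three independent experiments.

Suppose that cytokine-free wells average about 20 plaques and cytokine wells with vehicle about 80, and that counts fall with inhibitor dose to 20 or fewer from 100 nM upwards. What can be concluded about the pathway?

The inference depends on the inhibitor acting selectively on JAKs, and staurosporine does not. It inhibits JAKs, but also PKC and a large share of other kinases at overlapping nanomolar concentrations. Vaccinia relies on host kinases for entry and spread, so plaques could become fewer, or too small to count, whatever IL-4 and IL-13 were doing.

Staurosporine is also a standard inducer of apoptosis. Differentiated keratinocytes may be somewhat resistant, but 100 nM to 1 µM for 24 hours before infection, and up to five more days if it is left on, is likely to cause substantial damage. Dying cells support little virus growth, and a detached monolayer cannot show plaques with crystal violet. This could explain the entire decline. Reaching 20 plaques need not mean that the cytokine effect was reversed, and counts below that hint at general suppression. Matched DMSO controls for neither problem.

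You can conclude that the cytokines increase plaque formation about fourfold and that staurosporine suppresses it, but JAK dependence remains untested. Repeat with a selective inhibitor such as ruxolitinib or the JAK1-preferring abrocitinib, ideally added with the cytokines, and run the dose series in cytokine-free wells too. Confirm loss of STAT6 phosphorylation and check viability and monolayer integrity in uninfected wells. A fall from about 80 towards 20 in healthy cytokine-treated cultures, with little change in cytokine-free counts, would support JAK dependence, and JAK1 knockout in N/TERT2G cells would strengthen the case.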